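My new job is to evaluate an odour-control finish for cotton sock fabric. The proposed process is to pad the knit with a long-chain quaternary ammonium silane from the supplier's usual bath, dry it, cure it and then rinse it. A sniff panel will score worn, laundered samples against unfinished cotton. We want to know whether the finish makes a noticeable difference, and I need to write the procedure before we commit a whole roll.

The panel can only judge a finish that is still on the cloth, so I need to establish retention first.

Silane baths are customarily set to pH 4. There is a type of cellulose nanofibril on which dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, applied in water/methanol at that pH, is all but absent if the fibrils are washed with water before curing. Applied at pH 8 for 24 h, it survives washing and makes them positive. However, I have knitted cotton, and I cure before rinsing. The benefit hasn't been established for either, so this calls for a small comparison before I change anything.

1. I'll cut three sets of swatches from one lot of scoured fabric and leave one set untreated.

2. I'll prepare two baths at the same silane concentration, adjust one to pH 4 and the other to pH 8, and mix each for 2 h at room temperature.

3. I'll pad, dry, cure and rinse one set per bath exactly as production would, matching wet pickup, time and temperature. Keeping our real order of steps matters, since curing first might change the outcome.

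4. I'll wash all three sets thoroughly with water and then ethanol, and dry them.

5. I'll record infrared spectra at several spots and compare the long alkyl chain bands, near 2850 and 1467 cm⁻¹, with the untreated set. Cotton absorbs in those regions too, so that reference is essential.

6. I'll measure zeta potential by streaming potential, because this finish is meant to be cationic. A set passes if it keeps the bands and reads positive.

If the pH 4 swatches pass, the roll gets finished at pH 4. If they fail, I'll move to pH 8 and release the roll for finishing and odour scoring once those swatches meet the same standard.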